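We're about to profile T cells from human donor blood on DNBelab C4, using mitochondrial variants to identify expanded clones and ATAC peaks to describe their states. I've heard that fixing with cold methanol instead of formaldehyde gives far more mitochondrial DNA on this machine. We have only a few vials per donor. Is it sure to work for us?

It isn't certain, but it is the best first choice. On C4, methanol takes the mitochondrial share from a fifth or less to about two thirds in some cell lines, and it works on mouse spleen and marrow. Whether it beats formaldehyde in primary cells like yours remains open.

Mix spare T cells with mouse cells and give half each fixative, keeping lysis and shallow sequencing depth identical. The methanol half gets 1 mL of precooled absolute methanol for 10 minutes on ice, then a cold PBS wash at 300 × g. Permeabilize both halves for 10 minutes on ice using 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Wash out the detergent at 400 × g and make libraries.

Choose methanol if you gain unique mitochondrial fragments per cell, keep adequate nuclear fragments and transcription start site enrichment, and see at most about 1% wrong-species mitochondrial DNA. Tune lysis and washes if purity or nuclear signal slips. If you can't spare cells for this comparison, go with methanol.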